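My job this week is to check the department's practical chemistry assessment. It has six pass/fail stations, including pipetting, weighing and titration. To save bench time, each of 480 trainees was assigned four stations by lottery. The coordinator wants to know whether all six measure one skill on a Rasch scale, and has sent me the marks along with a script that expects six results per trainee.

A trainee who will probably pass sometimes fails. If I give every unassigned station its likeliest result, I erase those surprises, and refitting will not repair the damage. Despite the lottery, Q1 could then reject a sound assessment more often than not. I will fit only attempted stations by marginal maximum likelihood. If the script is unavoidable, I will draw each missing pass with probability 1/(1 + exp(difficulty − ability)). Both should keep false rejection far closer to nominal. Evidence for this design is thin, so I will check using simulated trainees and the same lottery.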